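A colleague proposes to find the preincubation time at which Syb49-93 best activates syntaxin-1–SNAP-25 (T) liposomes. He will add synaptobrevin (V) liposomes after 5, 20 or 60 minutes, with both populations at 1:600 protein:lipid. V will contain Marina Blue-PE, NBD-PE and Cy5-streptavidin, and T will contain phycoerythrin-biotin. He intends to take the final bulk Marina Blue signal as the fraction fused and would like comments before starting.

A quick run would mistake a large lipid signal for extensive fusion. With Syb49-93, his labeling gives strong lipid mixing but very little content mixing, and putting the probes in the opposite liposomes lowers both. Dye transfer without fusion could contribute, although that is only conjecture. The close agreement between orientations with Munc18-1, Munc13-1, NSF, αSNAP and Ca2+ together offers no assurance for the peptide.

He should add a reversed pair, with the lipid dyes and Cy5-streptavidin in T and phycoerythrin-biotin in V. The two pairs must match in size, protein content and probe loading. For each preincubation time, he should mix V and T at 0.25 mM lipid each, include 5 µM unlabeled streptavidin outside, and record both signals from both pairs. Lipid amplitudes also need a FRET calibration against dye density in each membrane type.

This uncovers the asymmetry but won't select a correct orientation. I recommend proceeding with all four batches. If a second preparation confirms the gap, he should show both orientations and drop the claim of a fraction fused.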